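A frog larva kept unfed in apparently clean water can have a gut full of brown material. It may be swallowing microbes or debris, which siblings in the nest can't reach. Any growth from those meals would be credited to efficient use of yolk.

A protein-making mixture assembled from purified parts can show the activity of a kinase that was deliberately left out. The enzyme rides in as an impurity of other components, especially one dispensable helper protein. Omitting that helper is part of the cure.

In both, withholding something doesn't ensure its absence, and whatever slips in gets its effects credited elsewhere.

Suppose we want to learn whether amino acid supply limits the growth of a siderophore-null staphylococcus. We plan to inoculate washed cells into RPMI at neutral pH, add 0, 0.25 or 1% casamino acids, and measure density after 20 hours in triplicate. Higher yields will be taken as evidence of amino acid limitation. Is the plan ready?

This plan also names one input while admitting a mixture, so a second input could produce the response.

| Role | Larvae | Protein mixture | Culture |
|---|---|---|---|
| Assumed absent | Food | Kinase | Iron carrier |
| Route in | Water, possibly | Other proteins | Casamino acids |
| Wrongly credited | Yolk use | Newly made kinase | Amino acids |

RPMI is iron-poor, so better iron delivery could be mistaken for better nutrition, overstating the need for amino acids.

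The plan needs changing. Casamino acids can contain catechol-like compounds that feed iron through the catechol transporter, even when no siderophore is made or added. Test purified amino acids alongside the hydrolysate and plain RPMI, each with and without about 20 µM FeCl₃. Include a catechol-transporter mutant. If the hydrolysate favours the parent and iron closes the gap, suspect a carrier, and confirm by complementing the mutant. Base the nutritional claim on the response to purified amino acids.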